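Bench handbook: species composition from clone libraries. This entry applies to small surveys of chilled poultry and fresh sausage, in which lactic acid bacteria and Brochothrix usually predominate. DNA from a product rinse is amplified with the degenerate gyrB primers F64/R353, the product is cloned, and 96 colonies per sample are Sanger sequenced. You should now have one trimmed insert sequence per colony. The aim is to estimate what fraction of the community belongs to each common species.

1. Compare inserts with labelled, amplicon-length gyrB and parE references from several genomes per species. The PCR copies both paralogues, so both get cloned.
2. Derive identity thresholds from variation within and between reference species, because a fixed 98% can exclude genuine strains.
3. **Keep the parE clones.** Score each species as its gyrB plus parE clones, divided by all clones of either gene, without halving. For Carnobacterium, Leuconostoc and Brochothrix, expect most inserts to be parE. Rejecting them as off-target undercounts these groups severalfold, can erase them from a small library, and favours Lactobacillus sakei and Proteobacteria.
4. Record each species' parE fraction. It should be similar between libraries, so marked changes point to too few clones or mistaken identification.
5. Count lineages within one gene at a time, since a strain can supply both inserts.
6. Check against a cloned mock community and 16S or qPCR on selected samples. Cloning may add its own bias, Brochothrix can stay greatly underrepresented, and unfamiliar genera can be missed, so the results are only semiquantitative.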